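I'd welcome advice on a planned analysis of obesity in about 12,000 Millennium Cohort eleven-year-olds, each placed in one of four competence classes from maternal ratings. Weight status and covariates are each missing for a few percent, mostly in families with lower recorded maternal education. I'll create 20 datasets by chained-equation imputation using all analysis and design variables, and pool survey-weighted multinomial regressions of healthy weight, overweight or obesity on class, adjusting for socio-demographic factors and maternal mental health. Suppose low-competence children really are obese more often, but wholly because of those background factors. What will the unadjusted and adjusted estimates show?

The unadjusted relative risk ratio for obesity versus healthy weight will be above 1 for low compared with high competence. After adjustment it should fall to about 1, with an interval that will probably include 1.

The crude excess arises because low-competence children more often have backgrounds that raise obesity risk. Comparing children with similar backgrounds removes it, provided those factors are adequately measured and modelled.

Could the concentration of missing data in less educated families distort this? Maternal education is in your imputation model, which handles exactly that pattern. With only a few percent missing, any remaining bias would need extreme differences among the missing children to change the conclusion.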